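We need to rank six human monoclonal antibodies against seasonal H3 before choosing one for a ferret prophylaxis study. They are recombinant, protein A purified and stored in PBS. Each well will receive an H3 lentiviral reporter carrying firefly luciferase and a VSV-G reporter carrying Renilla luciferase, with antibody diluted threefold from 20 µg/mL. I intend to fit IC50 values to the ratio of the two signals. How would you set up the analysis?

Your ratio is suitable, and VSV-G can remain the internal standard. Dividing by a standard goes wrong when the sample inhibits that standard, as ferret serum can do to VSV-G. Your wells will contain purified antibodies in buffer. The ferrets come later and contribute no serum to this assay, so there is no reason to change envelopes.

1. Put cells-only wells and replicate wells with both reporters but no antibody on every plate.
2. Subtract the cells-only background from each channel, and divide by that channel's background-subtracted mean without antibody. This gives each reporter's surviving fraction.
3. Look over the Renilla values during routine plate review. They should scatter around 1 at all antibody concentrations.
4. Calculate normalized infectivity as 100 × firefly fraction / Renilla fraction. This corrects for variation that both reporters share, such as differences in cell number.
5. Fit a four-parameter logistic curve against log concentration and read off the concentration giving 50% infectivity.

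Rank the antibodies using independent repeats, and treat differences smaller than the variation between runs as unresolved.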